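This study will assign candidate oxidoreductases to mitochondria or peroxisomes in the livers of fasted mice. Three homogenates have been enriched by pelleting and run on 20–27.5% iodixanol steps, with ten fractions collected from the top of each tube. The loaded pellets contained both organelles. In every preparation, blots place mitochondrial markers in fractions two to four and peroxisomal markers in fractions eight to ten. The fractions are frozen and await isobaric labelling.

We will analyse the existing gradient fractions by standard marker-based classification.

A change of fractionation would deserve consideration if the organelles banded together, as can happen with cultured human cells on 8–18% iodixanol. Closely stepped pelleting after gentle lysis can then distinguish them better, probably by size, although it is weaker for peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. Our markers already occupy separate parts of every gradient, with peroxisomes denser, so no change is needed.

Each preparation will occupy one multiplex, and protein profiles will be scaled to unit sum. We will view the principal components, including later ones. For each compartment pair, the mean Euclidean distance between full marker profiles will be divided by the mean distance within each set. Unresolved classes, with ratios near one, will be merged before classification. We will report cross-validated F1 scores and leave uncertain candidates unassigned.

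Because iodixanol does not perform alike in all laboratories, the analyst must confirm that the mass spectrometry marker profiles agree with the blots before accepting assignments.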